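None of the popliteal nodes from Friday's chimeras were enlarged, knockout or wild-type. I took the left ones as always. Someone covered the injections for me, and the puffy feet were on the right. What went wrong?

Almost certainly, the injections went into the right feet and you collected the nondraining nodes. Each footpad drains to the popliteal node on its own side, so the left nodes should stay small in both genotypes. This tells you nothing yet about the knockout or the transplant.

Ask the person who covered to confirm the side, material and dose for every cage. What you do next depends on what is left:

1. If any injected mice are still alive, take their right popliteal nodes, with the left as internal controls. Harvest both genotypes together, and analyze them as a separate time point if the planned day has passed.
2. If carcasses have been refrigerated for less than about a day, retrieve the right nodes now and check viability, treating any flow data as exploratory. Promptly fixed legs are useful for histology, but frozen carcasses won't give dependable cell counts or functional assays.
3. If you saved spleens or serum, look for antigen-specific T cells or antibody, provided enough time had passed since immunization. Keep any left node data as a nondraining baseline.
4. If nothing remains, repeat with the same dose and timing. Check for spare reconstituted mice first, since new chimeras will cost you at least eight weeks.

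I'd only troubleshoot further if the right nodes also turn out to be small. In that case, check donor chimerism and blood T cell counts, and immunize a couple of unirradiated mice with the same preparation to separate poor reconstitution from a poor inoculum. Judge by cell counts, because nodes in irradiated mice can look modest even when they respond.

For the next round, have whoever injects write the side on the cage card, look at both feet before dissecting, and collect both popliteal nodes into separate labeled tubes. The extra minute per mouse makes a side swap harmless.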